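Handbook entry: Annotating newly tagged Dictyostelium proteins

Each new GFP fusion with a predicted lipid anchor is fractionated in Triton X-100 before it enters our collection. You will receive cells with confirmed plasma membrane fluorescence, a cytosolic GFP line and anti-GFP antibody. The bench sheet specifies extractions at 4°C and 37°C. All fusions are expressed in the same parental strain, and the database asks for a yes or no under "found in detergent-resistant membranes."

Weak and strong associations can both survive cold Triton and fail in warm Triton. Comparing their strength therefore takes an intermediate temperature, but this entry only classifies proteins in one strain, so follow the sheet.

1. Extract for 10 minutes in 1% Triton at 4°C, which preserves resistant membranes.
2. Treat a matching sample at 37°C, which dissolves them.
3. Spin and blot both fractions, checking that cytosolic GFP is soluble to exclude incomplete lysis.
4. Record yes if the fusion pellets only in the cold, since pelleting in both suggests aggregation or cytoskeletal binding.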